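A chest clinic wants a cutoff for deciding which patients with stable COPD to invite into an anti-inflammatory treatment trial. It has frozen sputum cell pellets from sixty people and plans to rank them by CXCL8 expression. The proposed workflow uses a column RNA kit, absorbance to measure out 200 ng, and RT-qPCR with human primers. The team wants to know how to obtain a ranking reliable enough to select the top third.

Start with what absorbance measures. Sputum yields human RNA, H, bacterial RNA, B, and residual DNA, D. Expressed as apparent masses, these give a true human input of 200 × H/(H + B + D) ng.

At perfect efficiency, Ct therefore rises by log2[(H + B + D)/H]. If DNA makes up half the reading, it alone costs one cycle, and differences between patients can reorder the ranking.

Repeated DNase reduces D but damages H. A removal column captures only released DNA, and tough bacteria probably survive ordinary lysis. It follows that they must be broken before the column.

Vortex about one million cells for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, run the supernatant through the RNeasy Plus gDNA eliminator, and purify the flow-through without DNase.

Supporting evidence is thin, so check split samples, with and without beads, by universal bacterial PCR without reverse transcription, including a no-template control. Because B remains, normalise to human reference genes before setting the cutoff.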